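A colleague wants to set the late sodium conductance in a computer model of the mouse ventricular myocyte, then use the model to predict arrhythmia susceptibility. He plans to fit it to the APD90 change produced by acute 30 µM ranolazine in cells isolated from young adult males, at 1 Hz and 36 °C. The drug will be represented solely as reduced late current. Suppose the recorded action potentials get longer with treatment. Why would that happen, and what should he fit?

Longer action potentials are what he should expect. Under these conditions ranolazine inhibits late current and nevertheless increases APD90. The reason has not been established. It may affect other currents strongly enough to override the shortening, but that idea awaits testing. Its familiar block of IKr is no ready answer, since that current is negligible in these cells.

His fit would force the entire response onto one conductance, which could drive the estimate toward zero and distort the arrhythmia predictions. Adding a guessed off-target until the traces match would not identify the cause.

He should collect the calibration data with 10 µM eleclazine, which shortens APD90, using each cell's percentage change relative to time-matched vehicle. Any disease version of the model also needs treated wild-type data, because normal cells can shorten just as much proportionally. He should then test an unrelated selective blocker. If both drugs shorten APD90, he can use those responses to constrain the conductance. Otherwise, he should set it from sodium-selective voltage clamp.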